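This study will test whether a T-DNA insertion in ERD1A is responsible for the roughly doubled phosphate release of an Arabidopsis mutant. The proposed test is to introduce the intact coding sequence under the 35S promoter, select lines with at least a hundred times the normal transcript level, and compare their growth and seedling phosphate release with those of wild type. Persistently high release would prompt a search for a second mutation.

The hundredfold expression threshold is the critical detail. At such levels ERD1A rescues growth but itself produces two to three times wild-type phosphate release, so the proposed test could launch a search for a mutation that does not exist.

The primary analysis will instead use mutant plants carrying ERD1A-GFP under the native promoter, a construct that restores normal release in the knockout. Several independent lines will be assayed together with wild type and the untransformed mutant. Release will be expressed relative to wild type within each run. Growth and any 35S results will be reported separately.

Why would extra ERD1A increase release? Most likely some protein reaches the plasma membrane and exports phosphate directly. The overexpressed fusion does show a faint signal there, although it has not been quantified, and changed phosphate handling within the cell might increase secretion instead.

The decision is the same under either explanation. If native-promoter lines return to wild-type release, we will attribute the phenotype to the insertion, however much the 35S lines release.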